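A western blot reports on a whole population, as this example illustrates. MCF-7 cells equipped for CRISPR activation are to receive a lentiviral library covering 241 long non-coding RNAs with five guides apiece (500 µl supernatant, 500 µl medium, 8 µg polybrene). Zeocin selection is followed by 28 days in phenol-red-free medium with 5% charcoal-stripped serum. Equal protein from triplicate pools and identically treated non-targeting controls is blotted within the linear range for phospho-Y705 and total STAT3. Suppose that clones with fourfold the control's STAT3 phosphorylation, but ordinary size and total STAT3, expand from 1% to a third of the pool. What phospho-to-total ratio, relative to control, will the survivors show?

I start from the fact that a lysate averages cells according to the protein they contribute. These clones have ordinary size and total STAT3, so a third of the cells supplies a third of the STAT3. If the others stay at the control level, I get one third times four plus two thirds times one, which is two. At the starting frequency of 1%, the same sum gives 1.03.

If that prediction failed despite good-looking controls, what would I have missed? I first wonder whether simply carrying the library raises phosphorylation across the pool. Lentivirus, polybrene, Zeocin and hormone withdrawal can all stress cells, but the non-targeting controls receive them too. What those controls can't reproduce is activation of the actual targets. Each RNA, though, accounts for only about 0.4% of the library, or a percent or so of cells with a few integrations each. To double the signal without any enrichment, about a third of the cells would need fourfold activation from the outset. That requires dozens of strongly active targets, which is unlikely and contradicts the stated 1%.

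The other thing the controls would miss is the expanded clones secreting something like IL-6 and stimulating their neighbours. If the remaining cells rose by half, the pool would read about 2.3, and they would have to reach two and a half times control to make it three. That is possible for a particular secreted mechanism, but nothing here points to one, so I wouldn't build it into the prediction.

I expect the survivors to show a phospho-to-total STAT3 ratio about twice that of the control, with total STAT3 unchanged. The blot dilutes the clones' fourfold increase, and by itself would look the same as a twofold increase in every cell.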